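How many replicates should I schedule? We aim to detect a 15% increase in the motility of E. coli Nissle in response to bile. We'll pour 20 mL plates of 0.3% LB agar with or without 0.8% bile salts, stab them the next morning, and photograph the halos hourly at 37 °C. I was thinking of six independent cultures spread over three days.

Before counting cultures, notice that your treatment goes into the very thing that reports the response. If it changes how the report is produced, every replicate repeats the same error. Users of luciferase DNA damage sensors face this with strong peroxide, which dims the light despite the damage, possibly by oxidative interference with the readout.

You depend on agar as they depend on luciferase, but your error probably runs upward. Bile salts can soften 0.3% agar even at 0.1%, and easier passage could supply your whole 15%. The evidence is only qualitative, so there's no figure to subtract.

Spend the first day on sterile gels. Pour bile plates at 3.0, 3.5, 4.0 and 4.5 g agar per litre, and find where beads sink as far as in the control at 37 °C. Pilot that match and neighbouring concentrations, with and without bile, then set replication from the variation between cultures. Pre-exposed cells on bile-free plates avoid softening but may lose their response, so also book microscope time to compare swimming in broth during exposure.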